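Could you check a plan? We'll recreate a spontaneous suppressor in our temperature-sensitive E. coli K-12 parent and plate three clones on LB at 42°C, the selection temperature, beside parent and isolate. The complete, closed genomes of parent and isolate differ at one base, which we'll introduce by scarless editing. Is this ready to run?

Reusing the selection conditions made me pause, because a threshold can conceal a real but modest effect. In brain slices, for instance, weak stimulation leaves directly connected neurons silent, so they are missed. With suppressors, the danger is that the isolate survived with help from other variants, so that the lone allele looks inactive until the temperature is eased.

That requires the isolate to carry something that your rebuilt strain will lack. Yours differs from its parent by a single base, so the edit reproduces its entire genotype. There are no helpers to leave behind, and the clones should grow as the isolate does. Go ahead at 42°C.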